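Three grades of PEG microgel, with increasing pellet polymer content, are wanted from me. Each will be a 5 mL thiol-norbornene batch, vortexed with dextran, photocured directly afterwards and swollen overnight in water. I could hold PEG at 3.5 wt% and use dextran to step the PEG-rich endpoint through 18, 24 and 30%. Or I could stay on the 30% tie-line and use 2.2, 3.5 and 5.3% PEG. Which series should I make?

On paper the first changes the droplets' concentration, and the second only their total volume. But that argument holds at equilibrium, and I'll be fixing these mixtures fresh from the mixer. A sample immobilized in mid-disturbance reflects how it was handled, and may be much less separated than its diagram says.

Here the phases seem to become partly homogenized, so the gel inherits something closer to the whole tube's composition. The first series would give me three labels on pellets of much the same polymer content.

I'll make the second, because with immediate curing the pellet's polymer fraction climbs roughly linearly with overall PEG, even along one tie-line. I can expect about 1% at the bottom and somewhat under 2% at the top. I'll record the phase volume ratios too, since they also bear on stiffness. Each tube gets the same short trip to the lamp, as a long delay could push a low grade above a high one. Then I'll pack the washed pellets identically and verify the grades by thermogravimetry.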